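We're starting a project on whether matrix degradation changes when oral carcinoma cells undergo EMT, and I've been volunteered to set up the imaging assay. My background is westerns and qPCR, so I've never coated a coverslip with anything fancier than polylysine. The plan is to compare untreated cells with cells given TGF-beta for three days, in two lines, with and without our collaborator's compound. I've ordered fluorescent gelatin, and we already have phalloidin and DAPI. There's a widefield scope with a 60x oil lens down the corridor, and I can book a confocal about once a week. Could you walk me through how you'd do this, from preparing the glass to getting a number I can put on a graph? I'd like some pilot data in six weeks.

I'd pretreat in dishes, replate onto gelatin and measure degraded area per cell. Your widefield is fine.

Acid-wash 12 mm No. 1.5 coverslips. Apply 50 µg/ml polylysine for 20 minutes, then fresh 0.5% glutaraldehyde for 15 in the hood. Invert for 10 minutes onto warm 0.2% gelatin, one part fluorescent to eight unlabelled. Quench with fresh 5 mg/ml sodium borohydride for 3 minutes, sterilise in 70% ethanol and equilibrate in medium. Wash with PBS between steps and protect from light.

Give cells 5 ng/ml TGF-beta for three days, confirming EMT by E-cadherin and vimentin westerns. Seed about 20,000 per well of a 24-well plate, maintaining TGF-beta and adding compound or vehicle. To test whether the compound blocks EMT itself, include it during pretreatment. Use duplicate coverslips, plus unseeded and 25 µM GM6001 controls.

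Fix in 4% formaldehyde for 15 minutes, permeabilise with 0.1% Triton, and stain with DAPI and phalloidin in a different colour from the gelatin. Choose fields by DAPI, covering 100 cells per condition at constant exposure.

TGF-beta can increase contractility, so treated cells might tear gelatin that withstands controls, mimicking digestion. Check raw images from every condition for sharp-edged gaps beside bright folds, which should persist with GM6001. Exclude any blind, reporting torn area and excluded cells separately. In Fiji, threshold the remaining dark area consistently and divide by nuclei in the same regions, plotting one point per independent experiment.

Spend two weeks practising coating and comparing 4, 8 and 16 hours, including treated cells, choosing a time before holes merge or gelatin tears. That leaves three weeks for repeats and one spare.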